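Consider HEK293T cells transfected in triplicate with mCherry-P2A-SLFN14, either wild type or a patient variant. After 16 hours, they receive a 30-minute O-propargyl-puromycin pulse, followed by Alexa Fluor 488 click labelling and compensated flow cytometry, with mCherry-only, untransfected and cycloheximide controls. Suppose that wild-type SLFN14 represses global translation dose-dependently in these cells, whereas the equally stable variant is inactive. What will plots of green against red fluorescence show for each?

Red fluorescence reports construct expression, and green reports protein synthesis during the pulse. Wild-type cells should therefore lose green as red rises, while variant cells stay bright green throughout.

Could placing mCherry ahead of SLFN14 alter its activity? That would be a reasonable worry with a bulky fusion, but P2A makes the ribosome skip a peptide bond, releasing mCherry and leaving just a proline on SLFN14. The uncleaved fraction is usually small, and both constructs share the design, so it is very unlikely to create or erase the difference.

The expected contrast holds. With green on the vertical axis, the wild-type plot will start at the untransfected level and bend down towards the cycloheximide floor, without necessarily reaching it. Its red range may be shorter, because SLFN14 also represses production of its own reporter. The variant will form a roughly horizontal band overlapping the mCherry-only control, and the gap between wild type and variant will be widest at high, matched red intensity.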